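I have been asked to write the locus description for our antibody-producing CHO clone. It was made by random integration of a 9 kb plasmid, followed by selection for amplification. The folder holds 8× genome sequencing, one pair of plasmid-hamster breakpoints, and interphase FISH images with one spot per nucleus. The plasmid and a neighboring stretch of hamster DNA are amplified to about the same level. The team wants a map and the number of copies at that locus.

My first impulse is to put every copy between those breakpoints. But a plasmid-only, head-to-tail array has just two host junctions however long it grows, and 8× sequencing could miss both. FISH could merge it with the mapped array or fail to show it. Even the matching amplification is too rough to exclude it. I need to divide the copies among arrangements before drawing anything.

1. I will calculate total copies as ploidy × plasmid depth / baseline hamster depth. I will treat the flank likewise, subtracting unamplified alleles.

2. I will run Southern blots with a plasmid probe. An enzyme that does not cut the plasmid checks for free circles. The crucial digest uses one that cuts once, giving 9 kb bands from head-to-tail repeats or circles, and predictable junction bands from alternating plasmid-hamster repeats. The junction bands' share of the signal, f, approximates the alternating fraction.

3. I will do fiber-FISH on combed, counterstained DNA, with plasmid and flank in different colors. I should classify about a hundred plasmid-positive fibers. Above all, I must keep those without flanking signal, since they would reveal a second array.

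4. I will count plasmid signals along alternating arrays. For continuous tracts, copies equal length × our calibration, typically 2 kb/µm, divided by 9 kb. Fibers break, so the highest counts best indicate size, although they may come from a minority of cells. Fiber proportions are not copy proportions.

5. Using matched passages, I will compare the alternating count with f × total and with the flanking amplification.

6. If anyone asks about activity, plasmid ChIP will only give an average across arrays. I would need junction fragments and flanking DNA to speak about this locus.

I do not know how often CHO clones carry both arrangements. Until these checks are done, I will write that the data support an alternating array without excluding plasmid-only arrays, which fibers alone would not locate.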